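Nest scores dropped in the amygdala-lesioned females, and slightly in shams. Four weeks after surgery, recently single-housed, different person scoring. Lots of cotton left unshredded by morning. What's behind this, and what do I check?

The drop in both groups most likely reflects recent single housing, perhaps with stricter scoring, while the larger drop in lesioned females may be a real lesion effect. Unshredded cotton suggests they really are building less, so the scorer is unlikely to explain everything.

Check the scoring first because it is quickest. Have both people score the same coded photographs on the Deacon 1 to 5 scale, and weigh the intact cotton. Then allow one to two weeks of settled housing and repeat on two or three nights, away from cage changes. Give each mouse a weighed nestlet of about 3 g an hour before lights off, with no other nesting material. Keep the batch and room temperature constant, since warm mice build less, and return their old nests afterward.

Meanwhile, check weight, food intake, coat and incision, because poor nesting is an early sign of pain or illness. Take any decline to your vet promptly.

If both groups recover, it was probably the housing change. If only lesioned mice stay low, film them overnight. Normal activity with little interest in cotton suggests reduced motivation, while failed attempts suggest a motor problem. Arrest with chewing or forelimb jerks suggests seizures, which can follow amygdala lesions and need veterinary review. Burrowing is a useful second test, and lesion size is worth comparing with each animal's score.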